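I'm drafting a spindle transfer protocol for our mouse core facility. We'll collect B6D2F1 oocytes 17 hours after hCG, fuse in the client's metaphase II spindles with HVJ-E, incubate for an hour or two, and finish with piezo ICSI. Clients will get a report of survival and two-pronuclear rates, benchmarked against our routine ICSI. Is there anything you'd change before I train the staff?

I'd move ICSI to the start. On your schedule, some oocytes reach anaphase before they receive sperm, and normal fertilization runs about 20 percentage points below injection first, which stays close to routine ICSI.

Have staff inject the intact recipient and put it directly into 2.5 µM cytochalasin B for 5–10 minutes. They should then laser the zona, remove the spindle and aspirate the client's karyoplast. Half of that karyoplast goes immediately into HVJ-E for 40–60 seconds, after which it is placed under the zona and pressed to the membrane for 3–5 minutes. Fused oocytes are washed thoroughly in mHTF and cultured in KSOM.

The benefit isn't the same in every facility, so use several validation sessions to divide age-matched oocytes among both orders and routine ICSI. Report survival separately from the share of survivors with two pronuclei and a second polar body.

Keep your draft if both orders match the benchmark, and review oocyte age, handling and cytochalasin washout if both miss it. If injection first reliably leads, make it the facility standard.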